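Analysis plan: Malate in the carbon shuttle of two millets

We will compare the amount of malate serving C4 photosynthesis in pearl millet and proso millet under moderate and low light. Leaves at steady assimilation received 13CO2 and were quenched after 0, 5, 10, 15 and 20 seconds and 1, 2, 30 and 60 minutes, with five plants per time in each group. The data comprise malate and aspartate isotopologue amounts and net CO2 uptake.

The primary estimate will come from early malate labelling relative to aspartate, which derives from the same oxaloacetate and is nearly all photosynthetically active. A late plateau, however reproducible, can also include non-photosynthetic malate that labels over minutes. Each species and light level will be analysed separately.

1. We will check label delivery. The summed 0–5 s slopes of singly labelled (m1) malate and aspartate amounts should match or exceed net assimilation. This does not test the active fraction.
2. We will confirm that unlabelled (m0) aspartate declines in one phase, typically to below 10–20% within two minutes.
3. We will fit y = a + bx to individual 0–20 s samples, where y is malate m0 (%) and x is aspartate m0 (%). Residuals will be inspected to confirm the initial linear window, particularly at low light.
4. The active percentage will be 100 − a, reported with its confidence interval. For total malate T, the active amount will be T × (100 − a)/100.
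5. We will subtract T × a/100 from each m0 amount, leave m1–m4 unchanged, and recalculate percentages. Corrected m0 should approach zero by about two minutes, and m1 should peak near 75–90%. Later negative m0 values are expected and will not be read as photosynthetic kinetics. Early agreement with aspartate is built in and will not count as validation.
6. Beside each estimate, we will report 100 minus malate m0 at 30–60 minutes as an upper bound. Evidence on the gap is mixed, and it may be small at low light, where the regression is untested. We will therefore compare the two in every group and apply no common conversion factor.

The regression underestimates the pool if active malate turns over more slowly than aspartate, and overestimates it if much aspartate is inactive. Our report will state that pool sizes obtained this way lack independent confirmation.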